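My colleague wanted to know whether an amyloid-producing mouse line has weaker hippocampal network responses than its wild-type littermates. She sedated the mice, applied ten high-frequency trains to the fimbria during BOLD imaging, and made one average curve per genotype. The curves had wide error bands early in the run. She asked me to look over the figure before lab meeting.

Most people would trim the early trains and average again. However, a first train that triggers afterdischarges can alter much later responses, leaving two states mixed together.

With genotype concealed, label each session by whether the first hippocampal response lingers or subsides quickly. Then compare genotypes within each label, using each mouse's mean over the late plateau. Also show label counts and the all-mouse result, because genotype may affect susceptibility.

This approach rests on sparse rat data. Split the mice only if recovery times form two clusters, and seek electrophysiological confirmation.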